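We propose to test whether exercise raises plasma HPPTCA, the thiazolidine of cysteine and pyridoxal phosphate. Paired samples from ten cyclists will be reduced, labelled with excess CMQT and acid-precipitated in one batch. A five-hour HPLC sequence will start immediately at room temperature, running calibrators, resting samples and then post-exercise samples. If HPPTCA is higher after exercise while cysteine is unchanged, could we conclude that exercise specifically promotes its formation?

Review. The two groups will spend different times in a mixture that can still react. In such designs, the longer wait yields less of the original form and more of its successors. Cattle blood illustrates this: the longer it stands, the more of its neutrophils are dying, whatever treatment the animal received.

Here the successor is labelled HPPTCA, which leftover CMQT produces slowly after acidification, probably because acid opens the ring. Post-exercise samples would read higher simply by coming last, and the barely developed calibrators would inflate the concentrations. Constant cysteine is no reassurance, since its labelling finishes within minutes. The conclusion would therefore be unsupported.

The HPPTCA peak climbs for about five hours at room temperature and then stays level for at least 48 hours. Hold all acidified tubes, calibrators included, for five hours before centrifuging, unchilled and with their acid and CMQT left in. Confirm the plateau by injecting one preparation hourly and again next day, and run both groups within it.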